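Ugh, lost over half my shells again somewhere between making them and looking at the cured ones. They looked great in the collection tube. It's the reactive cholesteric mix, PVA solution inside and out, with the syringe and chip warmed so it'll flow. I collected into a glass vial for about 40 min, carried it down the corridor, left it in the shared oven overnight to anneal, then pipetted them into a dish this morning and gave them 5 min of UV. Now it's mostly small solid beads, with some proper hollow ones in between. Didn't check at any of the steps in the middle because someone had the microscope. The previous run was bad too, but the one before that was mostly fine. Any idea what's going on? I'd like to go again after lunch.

My best bet is the overnight oven. The solid beads are almost certainly shells that burst into droplets before curing, and a shared oven could explain the variation between runs. If it drifts past the clearing point, shells in the usual 80 to 89% hydrolyzed PVA can survive the heat, then burst within seconds of cooling back through the transition. A loose cap adds evaporation. Seal the vial, wrap it in foil and stand it in a covered water bath 5 to 10 °C below clearing, with a min/max thermometer.

Check that the syringe and chip are below clearing too. If the mix only flows above it, try a small batch with at least 98% hydrolyzed PVA inside and out (dissolved at 90 to 95 °C), which is more likely to keep shells intact as they cool.

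Next is pipetting, since uncured shells are easily broken by shear or contact with air. Cure them in the container you collect in, or use a cut-off tip and release them slowly under PVA solution. Third is cooling and sloshing during collection and the walk, so keep the vial warm and carry it full in an insulated cup.

Do go again after lunch, but book the microscope and check after collection, the walk, annealing (once cooled) and any transfer. If it's taken, cure a small sample at each stage and count beads later, handling each identically. The step where the bead fraction jumps is your culprit.

Split the batch three ways as well: cure one portion in place today, anneal one in the bath and put one in the oven. If both heated portions fail, anneal for several days in the dark at room temperature, provided the mix doesn't crystallize.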